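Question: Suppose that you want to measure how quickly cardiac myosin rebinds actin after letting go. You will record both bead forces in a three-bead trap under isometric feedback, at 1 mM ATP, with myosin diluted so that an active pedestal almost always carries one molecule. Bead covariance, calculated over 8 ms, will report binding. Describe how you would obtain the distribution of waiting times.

Model answer: A second molecule could imitate fast rebinding, but the dilution makes that unlikely.

More troublesome is that the waits are defined by the disappearance of a signal. Any momentary loss of that signal then looks like a departure followed by a prompt return, even though nothing has left.

Here the signal is low covariance. With feedback running, covariance can climb for a few milliseconds during an unbroken attachment, perhaps because myosin changes conformation and shifts both beads. Each climb would add a spurious short wait, inflating the rebinding rate and suggesting a primed state that need not exist.

I would first list candidate attachments from full transitions between the two covariance means. Because false gaps can survive this criterion, I would put two questions to every gap before discarding any event. Is it shorter than 16 ms, twice the window? Does motor-bead force fail to return to baseline? Only if both answers are yes would I merge the flanking events, and I would measure waits afterwards. Slow feedback can hide true quick rebinding, and the force test says little near zero load, so I would check the force relaxation time, inspect low-force events, and report how the distribution changes with the gap limit.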